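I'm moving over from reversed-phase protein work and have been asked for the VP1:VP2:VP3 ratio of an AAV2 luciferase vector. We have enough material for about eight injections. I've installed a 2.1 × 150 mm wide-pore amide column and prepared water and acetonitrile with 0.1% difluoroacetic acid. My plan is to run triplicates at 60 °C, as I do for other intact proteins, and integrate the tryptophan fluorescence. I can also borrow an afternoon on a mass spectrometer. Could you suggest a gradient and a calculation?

Run your triplicates at 25 °C. Your new column works by hydrophilic interaction, and heating it costs separation between AAV2's two minor proteins. At 60 °C you could get three convincing, repeatable peaks yet read a VP1:VP2 ratio about half the cool value, with VP2 seemingly the more abundant.

Set the flow to 0.1 mL/min, load in 85% acetonitrile, and try a 21-minute ramp from 64.5% to 58.5%, allowing for late elution. VP3 emerges first, followed by VP1 and VP2. Give any little peak just after VP3 its own integration window.

Spend two more injections at 45 and 60 °C, because this advice rests on limited evidence. Judge by the VP1/VP2 valley, while watching recovery and carryover into blanks.

For the best-resolved condition, divide each area by the protein's number of tryptophans and rescale the results to total 60. Use your spectrometer time for an independent estimate, summing extracted ion areas over each protein's proteoforms and again scaling to 60. Treat both estimates as approximate, and leave your reversed-phase methods at their established temperatures.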